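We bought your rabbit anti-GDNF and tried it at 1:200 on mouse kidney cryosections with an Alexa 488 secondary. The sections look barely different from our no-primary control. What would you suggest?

If this is adult kidney, the likeliest explanation is that there is very little GDNF to detect. The quickest test is to stain E13.5 to E15.5 kidney alongside, looking around the ureteric bud tips.

- If only the embryonic tissue stains, abundance is limiting. Try tyramide amplification or a far-red secondary, since kidney autofluorescence easily masks weak green signal.
- If neither stains, titrate 1:50, 1:100 and 1:200 overnight at 4°C with 0.1% Triton. For PFA-fixed tissue, compare with and without gentle citrate retrieval at pH 6.
- If another reliable rabbit primary also fails, replace the secondary.

If the positive control stays blank, send technical support your lot number, protocol and images, and ask about replacement. RNAscope is a good fallback for locating the cells making GDNF.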